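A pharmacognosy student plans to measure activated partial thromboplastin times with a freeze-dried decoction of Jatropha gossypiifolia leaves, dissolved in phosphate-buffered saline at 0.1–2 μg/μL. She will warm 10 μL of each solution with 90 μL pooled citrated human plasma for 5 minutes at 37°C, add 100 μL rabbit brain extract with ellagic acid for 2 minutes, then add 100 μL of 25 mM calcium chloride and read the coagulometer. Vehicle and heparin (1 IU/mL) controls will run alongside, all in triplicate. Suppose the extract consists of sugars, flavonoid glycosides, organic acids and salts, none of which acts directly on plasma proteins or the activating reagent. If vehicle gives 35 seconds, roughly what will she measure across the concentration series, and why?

If nothing in the extract acts on the plasma proteins or the activator, I need an indirect route for it to change the clotting time. The obvious candidate is calcium, because organic acids and some flavonoids bind it, and the assay depends on recalcification.

I'll put numbers on that. At the top concentration, 10 μL delivers 20 μg of extract. If all of it were citric acid, that would be about 0.1 μmol, binding roughly the same amount of calcium. She adds 2.5 μmol of calcium, against roughly 1.5 to 2 μmol of citrate already in the plasma. Even this extreme case takes only 4% of the added calcium and leaves the free concentration in the low millimolar range, where clotting time is fairly insensitive to small changes. A more realistic organic acid content of roughly 10 to 20% would take less than 1%. A substantial delay would need several tenths of a micromole of chelator, more than the entire sample could supply.

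I also wonder about acidity and salt, since both influence clotting. The extract reaches only 0.2 mg/mL during the plasma incubation and about 0.07 mg/mL in the final 300 μL. Even as pure sodium chloride, it would add only about 1 mM to the final mixture. Its likely acid load is roughly a milliequivalent per litre or less during incubation, which the phosphate, plasma bicarbonate and proteins should absorb. Dilution and warming are matched by the vehicle control.

So I expect about 35 seconds throughout the series from 0.1 to 2 μg/μL, with a second or two of ordinary scatter and no meaningful dose trend. Heparin should clearly prolong clotting, by an amount depending on whether 1 IU/mL describes the stock or the plasma concentration. The extract has no direct activity, and there is too little of it to disturb the assay indirectly.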